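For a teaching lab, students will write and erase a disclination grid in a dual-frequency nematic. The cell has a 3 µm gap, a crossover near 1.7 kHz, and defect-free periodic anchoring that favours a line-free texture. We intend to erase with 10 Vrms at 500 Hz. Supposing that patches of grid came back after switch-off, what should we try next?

Lines required by flaws in the anchoring would be the first suspect, but your pattern has none. Consider instead that you are relying on overall reorientation to undo a locally stable structure. A barrier can preserve such a structure even when a better state exists, and surviving fragments probably let it regrow.

Your 500 Hz field could thus lift the director without finishing off the grid. Students might decide that writing is irreversible, and turning up the voltage would not dependably show otherwise.

Try destabilizing the lines first, by way of the strong director fluctuations near crossover. Have students set 8 Vrms and turn the frequency steadily from 5 kHz down to 1 kHz over tens of seconds, repeating more slowly if lines survive. They should wait below crossover until the cell is mostly vertical and clear, and then switch off. Have them judge erasure only after relaxation, with a look without polarizers as well.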